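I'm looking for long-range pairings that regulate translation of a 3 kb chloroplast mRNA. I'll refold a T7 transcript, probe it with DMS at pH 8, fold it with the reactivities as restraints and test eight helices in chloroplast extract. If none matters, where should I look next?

Consider how those eight will qualify: by showing one signal during one observation. Real cases that lack the signal then vanish before anyone examines them. Fisheries analysts meet this when they require a position fix inside a harbour to count a port call, and lose the visits made with silent transmitters.

Your position fix is protection from DMS. A pairing that needs chloroplast proteins would probably lack it, leaving you to conclude that no pairing matters. SHAPE restraints can hide functional helices by favouring the dominant refolded form. I suspect DMS does too, though that is an extrapolation.

Deeper sampling or slightly different weights may not help. Instead, add a full-length fold with no probing restraints or distance limit. Take its most probable new helices, even those with reactive strands or nearby alternative partners, and test whether compensatory double mutants translate better than both single mutants.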